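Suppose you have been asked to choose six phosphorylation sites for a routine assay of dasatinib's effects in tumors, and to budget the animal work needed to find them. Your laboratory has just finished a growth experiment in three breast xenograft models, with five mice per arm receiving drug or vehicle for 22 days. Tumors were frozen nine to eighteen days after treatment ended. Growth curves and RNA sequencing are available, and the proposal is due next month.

Profile the stored tumors before you budget for a single new mouse, and expect the drug's targets to be suppressed. People dismiss such samples because dasatinib clears from blood quickly. After weeks of exposure, however, reduced phosphorylation can outlast dosing by one to three weeks. Your candidate sites may already be in the freezer, and the RNA data cannot stand in for them, because this footprint can occur without any shared expression change.

Start by confirming that each tumor was frozen immediately, since ischemia changes phosphotyrosine. Write down its size and the days since its last dose. Five per arm is a reasonable number.

Next, digest the proteins, attach isobaric tags, and enrich first with phosphotyrosine antibodies and then by metal affinity. Measure the immunoprecipitation supernatant too, and use its channel medians to correct loading. Centering on the enriched peptides could remove the very decrease you want.

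Baselines vary widely, so take log2(treated intensity / mean vehicle intensity) separately within each model. Test each site across models, adjust by Benjamini–Hochberg, and keep those that fall in all three.

Then look for a coherent pattern involving Src family kinases and substrates such as tensin, annexin, CDCP1, delta-catenin and protein kinase C delta. Run kinase enrichment on the decreased phosphoproteins. DDR1 and ephrin receptors should drop as well, while tumors given an unrelated drug should look different. Choose your six after checking that tumor size, protein abundance and immune content do not explain them.

Be careful what you promise. These sites can be low in a regrowing tumor, so they do not demonstrate benefit. To explore sensitivity, run enrichment on sites elevated more than 1.5-fold in a model's vehicle tumors over the cohort mean, and treat the answer as a hypothesis.

Finally, support for persistence is confined to one drug and regimen, and its mechanism is unsettled. Spend any new animals on timed collections with tumor drug measurements, which address how long it lasts and why.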